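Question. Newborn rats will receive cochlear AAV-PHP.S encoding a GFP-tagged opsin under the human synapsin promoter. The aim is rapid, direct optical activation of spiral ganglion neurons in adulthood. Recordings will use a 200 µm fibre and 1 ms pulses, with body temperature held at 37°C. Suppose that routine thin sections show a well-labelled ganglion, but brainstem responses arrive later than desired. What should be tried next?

Model answer. Cooling under anaesthesia commonly delays responses, but temperature is controlled here.

The untested assumption is that a selective tool stays selective in a different tissue. Such tools are validated against a limited range of cells, and when others respond, their behaviour is mistaken for the target's. A gene deletion aimed at the gut's Paneth cells, for example, removes several other secretory types in older mice, possibly through occasional activity in stem cells.

Here the unintended participants could be inner hair cells. If light excites them, part of the response must cross an additional synapse. The neurons would appear slower than they are, and a good opsin might be discarded.

The next step is therefore to establish which cells carry it. In gerbils injected neonatally, AAV-PHP.S labels most inner hair cells even with the synapsin promoter. In rats this remains a suspicion, which thin sections sample too sparsely to dismiss. Prepare 220 µm vibratome sections perpendicular to the modiolus, preserving hair cell rows with the neurons that innervate them. Stain for GFP, calretinin and parvalbumin, and quantify each population. If hair cells are positive, compare responses with those from ears with verified hair cell ablation, for example using kanamycin. Latencies should shorten if those cells contribute to the delay.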